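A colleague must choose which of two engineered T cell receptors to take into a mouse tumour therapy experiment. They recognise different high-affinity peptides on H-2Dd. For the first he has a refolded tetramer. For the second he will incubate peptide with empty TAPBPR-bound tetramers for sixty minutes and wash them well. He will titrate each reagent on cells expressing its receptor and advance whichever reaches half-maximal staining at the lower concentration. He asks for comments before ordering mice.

As planned, the choice could reflect the reagents more than the receptors. Sixty minutes leaves TAPBPR on H-2Dd tetramers despite exhaustive washing, and they need around 2.5 times the concentration of overnight-loaded ones for half-maximal staining. Even overnight-loaded tetramers need nearly three times the concentration of refolded ones. Both differences count against the second receptor. The evidence comes from a single peptide, so he should check his own preparations and not treat these figures as correction factors.

He should make both reagents by the same route, as follows.

1. Incubate the chaperoned tetramers with a tenfold molar excess of each peptide, in separate tubes, overnight at 4 °C. This is the change that allows TAPBPR to be washed off.
2. Add a tenfold molar excess of biotin and leave for one hour at room temperature to block free streptavidin sites.
3. Wash each preparation on its own 100 kDa spin filter with 1,000 volumes of PBS.
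4. Compare the retained material with a no-peptide control by SDS-PAGE. Both preparations must lose the TAPBPR band. That establishes bulk chaperone removal, though it shows loading only indirectly. If a band remains, he should check the washing and that the peptide binds.
5. Titrate on the cognate cells beside irrelevant-peptide and refolded tetramers, using the refolded reagent as a benchmark for its own peptide. Expect the two kinds to stain the same population at 1 µg/mL, so that concentration alone won't reveal their difference in strength.

Separate titrations involve no pooling. If he later mixes the reagents, he must first offer a washed sample a different high-affinity peptide and confirm that it doesn't stain cells specific for it, because a clean gel doesn't rule out catalytic exchange.

He should hold the mouse order and compare the receptors using two overnight-loaded reagents that have both passed the gel.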